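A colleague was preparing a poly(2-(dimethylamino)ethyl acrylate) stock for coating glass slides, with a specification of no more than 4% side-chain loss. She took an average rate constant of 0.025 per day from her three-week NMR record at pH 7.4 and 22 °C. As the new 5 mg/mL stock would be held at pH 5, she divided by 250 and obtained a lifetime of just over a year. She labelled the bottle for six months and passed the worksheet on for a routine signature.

Most people would begin as she did, with one rate constant and a factor of ten per pH unit. For this polymer, that turns a life of days into one of months, and the label should be changed.

The larger error is the pH correction. Its hydrolysis is not proportional to bulk hydroxide, and pH 5 buys only about a sixfold reduction at the start and around twentyfold thereafter. The local environment created by the amino groups is a likely but unproven explanation. The second error is averaging. Cleavage starts quickly and then eases, so the initial constant at pH 7.4 is nearer 0.10 per day, about four times her figure.

She should first express the allowance L as B = −ln(1 − L), giving 0.041, and deduct any hydrolysis in the fresh stock on the same logarithmic scale. Dividing by an initial pH 5 rate of about 0.016 per day gives an interim life of two and a half days at most. This rate is a starting value for dilute polymer in deuterated phosphate saline at 22 °C.

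Any extension needs proton NMR of her own formulation. She should determine the released fraction x on dissolving, at several points during the first day, and daily through at least one week. She should log pH too, because the polymer can pull a weak buffer off target. Phosphate or citrate–phosphate is a better choice than acetate.

A plot of −ln(1 − x) against time then supplies a fast slope k1, a slow slope k2 and a breakpoint t1, expected at about a day. With both slopes set to their upper confidence bounds, the life is B/k1 when B ≤ k1·t1, and t1 + (B − k1·t1)/k2 when it is larger.

I would sign once an independent batch, aged to that date, meets the specification. A different storage temperature would need its own measurements.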